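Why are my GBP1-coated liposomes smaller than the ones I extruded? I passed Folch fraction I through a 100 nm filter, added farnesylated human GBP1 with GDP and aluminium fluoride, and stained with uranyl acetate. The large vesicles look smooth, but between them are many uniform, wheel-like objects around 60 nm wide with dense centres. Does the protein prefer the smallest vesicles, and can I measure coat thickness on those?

Those wheels are very likely protein polymers. GBP1 can bury its farnesyl anchors within discs about 59 nm across, which look like short striped tubes from the side. With Folch, that route generally beats membrane insertion, hence your smooth vesicles. A real coat adds about 28 nm all round, leaving almost no room for a liposome inside a 60 nm object.

Leave out the lipid and see whether the wheels persist. Don't rely on spinning, as they pellet by themselves.

To get coats, switch to brain polar lipid extract or supplement Folch with 25% cholesterol. Making it more negative with 10% PS or PI(4,5)P2 doesn't work. Try 10 µM protein and 0.5 mg/ml liposomes with magnesium, 200 µM GDP, 300 µM AlCl3 and 10 mM NaF. Wait 10–15 minutes at room temperature, then dilute tenfold and stain.

Trust a fringe when activation also increases FRET between C-terminal Alexa Fluor 488 and 0.5% rhodamine-PE. Not every lab sees the same lipid dependence, so compare your own extracts side by side.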